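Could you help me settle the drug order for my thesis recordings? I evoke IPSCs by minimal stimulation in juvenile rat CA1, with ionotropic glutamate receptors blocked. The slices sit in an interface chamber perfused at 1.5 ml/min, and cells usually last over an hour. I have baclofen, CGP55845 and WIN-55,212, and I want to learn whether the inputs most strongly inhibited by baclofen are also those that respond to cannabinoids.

Drug order deserves a second look when submerged slices are perfused at 10-12 ml/min near 32 °C. There, a 2-minute pulse of 1 µM WIN can wash out in about 5 minutes, so assuming it is irreversible needlessly prevents classifying inputs first. Your interface chamber exchanges drugs far more slowly, and you should expect this lipophilic compound to linger. Use the conventional order, with WIN last.

1. Collect at least 5 minutes of stable responses, stimulating just above threshold every 10 seconds.
2. Add 10 µM baclofen and measure once its effect levels off, allowing for your chamber's delay.
3. Replace it with 5 µM CGP55845. Recovery argues against rundown and supplies a fresh baseline.
4. Keeping CGP55845 present, add 1 µM WIN for 10 minutes or longer, until the response settles. Classify the input against that fresh baseline, counting failures in every average.
5. End the recording, clean the lines and take a new slice.

This gives you both measurements on each input, and neither depends on removing WIN.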